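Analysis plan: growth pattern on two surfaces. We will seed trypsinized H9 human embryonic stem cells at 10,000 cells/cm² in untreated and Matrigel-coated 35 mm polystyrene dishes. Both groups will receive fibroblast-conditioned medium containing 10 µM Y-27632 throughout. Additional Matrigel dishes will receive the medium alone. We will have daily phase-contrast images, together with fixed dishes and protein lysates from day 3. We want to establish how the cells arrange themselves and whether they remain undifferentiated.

Most people would begin by sizing floating aggregates in the untreated dishes, which would miss most of the culture. Sustained ROCK inhibition loosens myosin II-dependent junctions and, with conditioned medium, allows attachment to bare polystyrene. We therefore predict separate, self-renewing cells on the plastic, while Matrigel should retain colonies at this dose. We will not substitute mTeSR, which does not support attachment to untreated plastic.

1. We will image the dish surface on days 2–3, before rising density produces clusters.
2. We will stain for Oct3/4 and E-cadherin, scoring about 50–100 cells in at least five areas, in three independent experiments.
3. We will calculate the contact index as Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. A value below the colony controls will indicate dispersal. Lysates cannot settle this, because total E-cadherin may stay unchanged.
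4. We will confirm Nanog expression, three-germ-layer potential and renewed colony formation on Matrigel without inhibitor.

Because the prediction rests on one laboratory's work, we will also count attached and floating cells.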